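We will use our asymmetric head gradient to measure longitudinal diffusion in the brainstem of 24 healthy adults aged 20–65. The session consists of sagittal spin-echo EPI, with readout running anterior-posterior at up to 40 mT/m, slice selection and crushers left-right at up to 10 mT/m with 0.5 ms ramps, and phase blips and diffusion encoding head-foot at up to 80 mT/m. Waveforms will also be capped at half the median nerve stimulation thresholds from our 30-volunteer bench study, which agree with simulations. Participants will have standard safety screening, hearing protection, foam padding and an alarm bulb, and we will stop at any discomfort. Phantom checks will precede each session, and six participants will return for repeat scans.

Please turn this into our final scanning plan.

The stimulation precautions look reasonable. A median threshold does not protect everyone, and sensitivity may vary with age and head position, but halving it leaves a substantial margin, backed by the alarm bulb and stopping rule. The left-right gradients slew at only 20 T/m/s, so they are unlikely to stimulate, and the crushers add negligible diffusion weighting. The stronger axes are covered by your waveform caps.

An asymmetric coil also produces concomitant fields, which can shift or distort EPI images, particularly with a strong readout. Those effects should be evident in the phantom checks, as should eddy-current distortion and diffusion scaling errors. Matched diffusion lobes on either side of the refocusing pulse should largely cancel their own concomitant phase. I would add nothing on these grounds.

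What the phantom cannot show is that the diffusion gradients also encode tissue motion. The brainstem moves mainly head-foot with each heartbeat, along exactly the axis you are sensitizing. Uniform movement only changes the signal's phase, but uneven movement within a voxel reduces its magnitude, which would be read as faster longitudinal diffusion. Foam padding cannot restrain this internal motion. Repeat scans could agree while sharing the same upward bias, and changes in pulsatility between ages 20 and 65 could masquerade as an age effect. I am confident that some systolic images are at risk, though the size of the error depends on your b-value and pulse timing.

The final plan should keep your gradient limits, screening, phantom checks and six repeat visits, and add cardiac gating. Trigger from the ECG and acquire both diffusion-weighted and reference images in diastole, starting roughly 400 ms after the R wave and finishing before the next beat. Use the same slice timing for both so that T1 recovery is comparable, and book longer sessions to accommodate the gating.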